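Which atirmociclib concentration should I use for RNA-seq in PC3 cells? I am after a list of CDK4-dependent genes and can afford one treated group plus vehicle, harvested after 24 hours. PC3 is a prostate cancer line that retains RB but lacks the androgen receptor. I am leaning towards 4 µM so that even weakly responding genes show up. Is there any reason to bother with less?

Yes. In RB-proficient prostate cancer cells, with or without the androgen receptor, several E2F-regulated proteins that drop at lower doses climb partway back at 4 µM. You cannot count on that dose for the strongest response. And if the climb comes from the drug engaging other CDKs, some of your "CDK4-dependent" transcripts could belong to those kinases.

Before making libraries, give triplicate wells vehicle or 0.25, 0.5, 1, 2 or 4 µM for 24 hours. Use half of each harvest for DNA-content flow cytometry and half to blot phospho-RB, cyclin B1, FOXM1 and TK1. You need both, since the protein rebound can appear without a noticeable G2/M shift. Run an RB-null line and the more selective AU2-94 alongside, and follow growth at each concentration.

Graph the values as they come, including any upturn. Returning bands, extra G2/M cells or slowed growth in the RB-null line each rule out that concentration. Sequence at a lower one that holds the markers down and arrests PC3 in G1, and confirm your key hits with AU2-94.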